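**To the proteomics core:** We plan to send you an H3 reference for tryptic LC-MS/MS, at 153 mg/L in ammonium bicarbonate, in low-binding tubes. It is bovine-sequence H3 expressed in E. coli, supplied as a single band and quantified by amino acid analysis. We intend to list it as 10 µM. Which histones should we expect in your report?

**Reply:** You are converting total protein into the molarity of one species, which overshoots whenever other proteins make up part of the mass. That happens with arginine-rich calf thymus histone, traditionally called H3, in which co-purifying H4 and H2 variants predominate.

For that to happen, though, the source must contain other histones. E. coli makes none of its own, and the single band indicates that host proteins contribute little. Your total is therefore essentially all H3.

Expect H3 to be the only histone family identified, apart from any trace background. At 15.3 kDa, 153 mg/L is indeed 10 µM, so label the tubes as planned and send them for our standard digest.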